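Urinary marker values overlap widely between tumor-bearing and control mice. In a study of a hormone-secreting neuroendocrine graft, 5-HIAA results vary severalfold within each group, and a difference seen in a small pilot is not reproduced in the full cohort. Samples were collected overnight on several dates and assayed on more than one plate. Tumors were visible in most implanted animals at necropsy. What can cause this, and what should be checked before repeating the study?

The likeliest cause is variable urine collection, compounded by date and plate effects. Overnight samples differ in dilution, evaporation, completeness and fecal contamination, and 5-HIAA degrades on standing. Normalize to creatinine, and collect over fixed hours into chilled, acidified, dark tubes from acclimatized mice on the same diet.

Next comes variation in the grafts. Visible tumors may be too small or secrete too little to exceed the gut's background, and cell lines can lose secretion with passage. The small pilot may also have overestimated the effect.

Start by plotting existing values by collection date, plate, urine volume and tumor burden, marking failed grafts. Wide scatter in controls points to collection or assay. Rerun a subset spanning dates and groups on one plate, with spike recovery and serial dilutions. Differences that vanish implicate the plates, persistent date effects suggest collection or storage, and poor recovery calls for HPLC or LC-MS. If measurement is sound, assay serotonin in the tumors and in medium from the implanted cell stock, returning to an early passage if it is low. If secretion is intact, try urinary serotonin, as log(serotonin/creatinine), which can rise in mice while 5-HIAA barely moves. This varies between models, so compare both in leftover urine before choosing.

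Before repeating, balance groups across dates and plates, include a pooled urine control, plan baseline and repeated collections, and size the study from the full cohort's variance. If urine still separates poorly, use blood serotonin alongside measured tumor burden, though peripheral blood can miss an excess that the lungs clear first.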